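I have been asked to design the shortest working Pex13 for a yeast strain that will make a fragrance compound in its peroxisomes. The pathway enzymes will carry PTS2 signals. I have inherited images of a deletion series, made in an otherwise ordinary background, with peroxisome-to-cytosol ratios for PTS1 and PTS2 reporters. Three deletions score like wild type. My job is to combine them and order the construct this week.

My design assumes those three segments do nothing, and these images cannot establish that. Surplus Pex7 can keep cargo arriving even when the carrier recycles badly. I could build in a fault that emerges once our enzymes increase demand.

Before ordering, I need wild type and each deletion at both native and reduced Pex7, plus a PEX7 knockout. I'll put a tetracycline riboswitch directly upstream of the start codon and try 250 µM tetracycline throughout a 16-hour oleate induction for all cultures. I'll blot functionally tagged Pex7, aiming for about a tenth of normal in every repressed strain. That figure is thinly supported, so my real criterion is that wild type still imports.

Then I'll remeasure both ratios. Any segment whose loss now lowers PTS2 import, while sparing PTS1, stays in the design.

I'll also look for stranded Pex7 at native expression by clearing lysates at 2,000g and comparing the 20,000g pellet with total. Excess pelleting that depends on Pex18 and Pex21 would argue for keeping that segment too. The combined deletion must then pass the same tests.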